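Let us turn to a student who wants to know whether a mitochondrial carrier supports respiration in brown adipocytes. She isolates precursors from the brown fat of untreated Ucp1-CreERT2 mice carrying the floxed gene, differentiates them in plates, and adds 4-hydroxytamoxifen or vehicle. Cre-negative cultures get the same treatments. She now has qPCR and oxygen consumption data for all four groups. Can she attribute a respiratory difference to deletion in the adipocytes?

In a whole mouse, you would hesitate. Limited evidence indicates that this driver can recombine in a few choroid plexus cells even when hypothalamus, striatum and liver show unchanged target mRNA. There you would name that site and survey a fluorescent reporter cross before picking PCR tissues. But she induced and measured everything in a dish, where no choroid plexus can contribute. So she proceeds normally. She confirms transcript loss, checks that the cultures differentiated equally, and compares respiration, using the Cre-negative wells to account for the drug itself.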